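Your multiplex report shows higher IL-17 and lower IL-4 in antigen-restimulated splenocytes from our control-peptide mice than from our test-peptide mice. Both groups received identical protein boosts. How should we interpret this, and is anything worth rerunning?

The groups differ in Th17 versus Th2 direction, but you can't yet say which one moved. With identical boosts, priming is the likely source, provided both peptides were given in the same adjuvant. The test peptide may favor Th2, but an unrelated control peptide can itself raise IL-17 responses to the boosted protein. Either way, two cytokines only suggest a shift.

I'd check three things in the existing data:

- Compare each mouse with its own unstimulated wells. A difference already present in medium alone points to background activation.
- Check that IL-4 is within the standard curve, with at least 35 to 50 beads per well. It often sits near the detection limit, where fold changes mislead.
- Look for agreement from IL-5 and IL-13, and see whether IFN-gamma moved. Plot individual mice by cage, harvest day and plate to expose outliers or batch effects.

If those hold up, the multiplex needs no repeat. If bead counts were poor or the groups were on separate plates, rerun frozen supernatants together. For marginal IL-4, ELISpot on cryopreserved cells is better, because cultures consume the cytokine.

Stored serum offers a cheap cross-check, since a Th2 shift should raise IgG1 relative to IgG2a (IgG2c in C57BL/6). Also test final bleeds for IgG against the control peptide, which would show it wasn't inert. Before crediting the test peptide, repeat the immunization with an adjuvant-only priming group alongside to show which peptide moved the response, and use intracellular staining to confirm that CD4 cells are responsible.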